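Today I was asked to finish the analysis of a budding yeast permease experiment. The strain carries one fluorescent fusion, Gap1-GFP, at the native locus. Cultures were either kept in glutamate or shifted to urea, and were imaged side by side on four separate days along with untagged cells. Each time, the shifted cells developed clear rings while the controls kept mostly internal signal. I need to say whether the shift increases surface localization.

Ordinarily I would compare ring frequencies between conditions, which can mislead if the tag produces rings by itself. That is a concern with mTagBFP2, whose fusions can show spurious plasma membrane signal in one experiment and none in the next. This strain carries only GFP, though, and its rings followed the shift on all four days, so there is no reason to replace the tag.

I will score the fraction of ringed cells, compare shifted and control cultures within each day, and report increased surface localization of Gap1-GFP, using days as replicates.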